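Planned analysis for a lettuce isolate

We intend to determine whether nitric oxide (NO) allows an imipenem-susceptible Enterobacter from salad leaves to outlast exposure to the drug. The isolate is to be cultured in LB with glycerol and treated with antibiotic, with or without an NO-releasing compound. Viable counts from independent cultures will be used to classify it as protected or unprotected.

Survival under NO and imipenem can depend heavily on the growth medium. For one strain each of E. coli and Salmonella, a dose with little benefit in rich broth keeps most cells alive in minimal glucose. Whether this Enterobacter behaves similarly has to be tested, so broth counts alone will not earn it an "unprotected" classification.

**Design.** After confirming growth in minimal E salts with 0.4% glucose, we will culture the isolate in that medium and in LB with 4% glycerol. Log-phase cultures at OD600 0.6 will be diluted about 50-fold into matching medium. Each will supply an untreated arm and arms receiving 750 µM spermine NONOate, 12.5 µg/ml imipenem, or both. Additional broth arms will receive 50 µM CCCP with and without imipenem. CCCP protects the two reference species and is our candidate positive control. All doses are starting values for this organism.

**Calculation.** Colonies will be counted from samples taken at zero and 2.5 hours. Survival is the second count divided by the first. Protection is survival with donor and drug divided by survival with drug alone. We will calculate it separately for each medium, since pooling would obscure the contrast of greatest interest.

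**Validity.** Absent antibiotic killing or absent CCCP protection will send the assay back for troubleshooting. Species differ in NO sensitivity, so any killing by donor alone will trigger a repeat at a lower dose. A difference between media will not be attributed to a particular nutrient or mechanism, and we will not assume equal NO exposure.

**Classification.** If only CCCP protects, we will verify NO delivery and then record no protection at this dose in the two named media. If NO protects well in both, follow-up will use broth. If it protects far better in minimal glucose, we will classify the isolate as showing medium-dependent tolerance.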